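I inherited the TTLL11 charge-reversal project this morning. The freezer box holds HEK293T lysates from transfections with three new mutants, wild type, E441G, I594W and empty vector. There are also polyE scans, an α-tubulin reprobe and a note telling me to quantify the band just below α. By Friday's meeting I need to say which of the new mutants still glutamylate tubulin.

What tells me that the band below α is β? Nothing in these scans does. In these cells TTLL11 also glutamylates an unidentified protein lying between the subunits, and it keeps doing so when microtubule binding is damaged. Following the note could make a defective mutant look healthy.

A wide box would mislead me too. If that protein supplied a constant half of the wild-type signal, a true 10% would read as 55%. Subtracting E441G won't help, since the extra signal requires active enzyme.

I'll rerun unsaturated loads on a gel that separates the tubulins and locate both with their own antibodies on the polyE membrane. Then I'll box the three bands individually. My readout will be β, because α is mostly tyrosinated here and is a poor substrate. Taking R as β polyE over total tubulin, I'll report (R_mutant − R_empty)/(R_wild-type − R_empty), provided enzyme levels are similar.

The extra band is known only from qualitative blots, so I594W is my check. It should keep that band while losing β signal. If it matches wild type, I'll revisit my assignments.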